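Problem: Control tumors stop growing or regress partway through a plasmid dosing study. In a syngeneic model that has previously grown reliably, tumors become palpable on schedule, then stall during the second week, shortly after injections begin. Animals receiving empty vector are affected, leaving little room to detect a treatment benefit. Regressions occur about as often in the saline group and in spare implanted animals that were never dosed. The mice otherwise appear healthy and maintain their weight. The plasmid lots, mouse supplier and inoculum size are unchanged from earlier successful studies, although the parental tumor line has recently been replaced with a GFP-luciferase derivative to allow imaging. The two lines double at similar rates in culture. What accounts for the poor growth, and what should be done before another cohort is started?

The tumors are most likely being rejected because GFP and luciferase are foreign antigens. Stalling in week two fits a T cell response, and regression in undosed animals clears the plasmid and the injections. Normal doubling in culture says nothing about immunogenicity.

Before another cohort, implant parental and reporter cells side by side in about five mice each, without dosing, and follow them with calipers for three to four weeks. Include both lines in Rag knockout or NSG mice if possible. Reporter tumors that fail only in immunocompetent hosts establish immune rejection, whereas failure in both suggests a poorly tumorigenic clone. Test the derivative for mycoplasma and confirm its identity first, since either problem could have arrived with the new line.

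The simplest fix is to return to early-passage parental cells and use calipers. If imaging is essential, try a polyclonal line with modest luciferase expression and no GFP, or use reporter-tolerant hosts on the matching background, and pilot that combination first. Avoid compensating with a larger inoculum, since the underlying immunity could still exaggerate a treatment effect. For the same reason, the current cohort should not be used to judge efficacy.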